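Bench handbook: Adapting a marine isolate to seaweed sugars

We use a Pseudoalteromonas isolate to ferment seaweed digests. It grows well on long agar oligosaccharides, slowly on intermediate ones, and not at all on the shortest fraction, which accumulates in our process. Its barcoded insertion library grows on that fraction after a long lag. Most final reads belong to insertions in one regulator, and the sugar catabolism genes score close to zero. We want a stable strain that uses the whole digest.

The telling detail is that one regulator's mutants took over a pool whose parent cannot grow. Fitness is approximately log2(final/initial abundance), with the typical gene at zero. Against idle competitors, very slow growth earns a huge score, so that deletion alone may disappoint. Another repressor could still restrict the pathway, and no library member lacks both.

1. Screen the short, intermediate and long fractions alongside glucose. A partner may stand out only on a related substrate.

2. List every regulator with fitness above 1 and t above 4 on the short fraction. Distance from the winner is no reason for exclusion.

3. Rank highest those that score strongly on other fractions but not glucose, to separate pathway effects from general growth advantages.

4. Inspect nearby operons and what homologous regulators control. A positive regulator beside catabolic genes that are negative in the same condition is probably their repressor. Prefer complementary targets, such as cleavage and downstream sugar breakdown.

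5. Map the pathway on fractions the parent uses. The takeover may have muted enzyme scores, so values near zero do not show that those genes are dispensable.

6. Build in-frame deletions of the winner, the best partner and both in the first round. This is the decisive step: waiting for a single to work could eliminate a partner that helps only in combination. Defer unsupported hits.

7. Compare all three with wild type in replicated curves on every fraction. Judge lag, rate and final density, since a gain on one fraction can cost growth on another. Keep a single if it equals the double.

8. Measure each sugar's depletion in the digest. Retain the sole-carbon tests, because one sugar may induce the enzymes for another.

This procedure can only release a pathway the isolate already has. Its support is narrow and its mechanism unconfirmed. Two extra strains are a reasonable bet, which step 7 checks.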